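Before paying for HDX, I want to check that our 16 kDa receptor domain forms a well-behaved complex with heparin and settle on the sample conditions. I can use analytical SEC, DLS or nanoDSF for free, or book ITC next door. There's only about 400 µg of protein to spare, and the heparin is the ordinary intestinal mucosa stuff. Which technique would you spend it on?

I'd spend it on analytical SEC. Ordinary heparin is long enough to bind several copies of your domain, so the main risk is clustering or precipitation, which SEC reveals as void material or lost peak area. If possible, buy a size-defined fragment (dp8 to dp12), which is much likelier to behave.

Use a Superdex 200 Increase 5/150 or similar in your intended HDX buffer, starting at pH 7.4 with 150 mM NaCl. A 25 µL injection at 30 µM costs 12 µg. Run protein alone, then with 0.2, 0.5, 2 and 10 equivalents of heparin (assume 16 kDa per chain), plus heparin alone. Spin the samples first and follow 280 nm.

Look for an earlier peak with nearly full recovery and, with a fragment, little free protein. Some broadening is normal. Repeat the best condition after a night at autosampler temperature. Altogether, that takes under 100 µg.

With long chains, start HDX at 0.2 and 0.5 equivalents, since saturating can cause blanket protection and peptide loss. This doesn't hold for every protein, so request a deuterated pilot at 30 seconds or less and choose the least heparin giving localized protection.

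The others make useful follow-ups:

- DLS catches large clusters that the column removes or dilutes apart, so check the same mixtures before spinning.
- NanoDSF can show binding through a melting shift if the complex dissociates on SEC, and screens buffers cheaply.
- ITC could consume everything left, so reserve it for when you need a Kd with a defined fragment.

HDX labeling dilutes samples about tenfold, so ask the facility to include heparin in the D2O if binding looks weak, raising it gradually for long chains.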